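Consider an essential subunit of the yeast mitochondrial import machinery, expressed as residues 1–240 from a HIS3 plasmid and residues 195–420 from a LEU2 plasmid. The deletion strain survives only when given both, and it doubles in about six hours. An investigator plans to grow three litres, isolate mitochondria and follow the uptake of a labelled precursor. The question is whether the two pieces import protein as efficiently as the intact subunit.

Every plate and culture, through to the final three litres, should lack both histidine and leucine. Rich medium seems safe because both pieces are essential, but recombination within residues 195–240 could restore the intact gene and make one plasmid expendable. Such cells grow faster, and a single unselected night can yield full-length protein that inflates the import rate. Continuous double selection can keep it undetectable, probably by eliminating recombinants that shed a marker. Because some might keep both, immunoblot each preparation for both pieces beside an intact control, and reject any with a full-length band.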